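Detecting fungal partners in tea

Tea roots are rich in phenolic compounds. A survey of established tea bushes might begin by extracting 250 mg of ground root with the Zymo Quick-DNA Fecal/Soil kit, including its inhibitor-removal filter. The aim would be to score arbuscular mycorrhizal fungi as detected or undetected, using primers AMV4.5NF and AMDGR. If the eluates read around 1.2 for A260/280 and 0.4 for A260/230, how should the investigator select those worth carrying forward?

Absorbance ratios do not measure whether a polymerase can copy the DNA. In mature, colonised Garnica coffee roots, this kit yields extracts that give the mycorrhizal band at ratios near 1.1 and 0.3. That success is not established for tea, but if tea behaves similarly, a purity cutoff would waste usable samples.

Select by amplification instead. Prepare each extract undiluted and at 1:10, 1:50 and 1:250. Run every level twice, once alone and once with a spike, meaning a little target DNA known to amplify. A spike-only control must be positive and a no-template control blank.

When no unspiked reaction works, read the spiked lanes. A suppressed spike calls for cleanup or fresh extraction, with further dilution tried first only if suppression persists at 1:250. A spike unaffected even by undiluted extract means that target is scarce or absent, so check the roots for colonisation and extract again.

Whenever an unspiked reaction gives a band near 300 bp, retain that extract at that dilution, and sequence one such band to confirm its identity.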